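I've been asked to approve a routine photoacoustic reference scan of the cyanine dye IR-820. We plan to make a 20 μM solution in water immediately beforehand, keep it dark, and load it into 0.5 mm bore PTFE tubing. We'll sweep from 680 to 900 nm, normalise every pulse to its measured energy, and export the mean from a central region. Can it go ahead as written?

The obvious concern is laser output varying with wavelength, but the pulse normalisation covers that.

What bothers me more is how little solute there is for so much wall. Countless weak contacts can hold molecules on a surface everyone treats as inert, and the detector reports them along with the rest. Cell biologists meet this when protein meant to enter nuclei sticks to the surrounding cell debris and makes import look poor.

For me the debris would be PTFE, with twenty times a standard cuvette's wall per volume. I know that aqueous indocyanine green adsorbs to it and probably aggregates, giving a ring, more nearly equal bands and a redshift near 20 nm. IR-820 is a close relative, which justifies suspicion but no fixed correction. We could end up filing a wall-bound spectrum as free dye, and a central region would conceal the ring while still catching its blurred signal.

I'll ask for identical tubes of water, copper sulfate and nickel sulfate, with the salts matched to the dye's peak absorbance, plus cuvette spectra. We'll view cross-sections first, then segment whole tubes. After calibration on copper, nickel should match its cuvette curve. If it does, but the dye alone is hollow and shifted, I'll withhold the reference and test another tube material.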